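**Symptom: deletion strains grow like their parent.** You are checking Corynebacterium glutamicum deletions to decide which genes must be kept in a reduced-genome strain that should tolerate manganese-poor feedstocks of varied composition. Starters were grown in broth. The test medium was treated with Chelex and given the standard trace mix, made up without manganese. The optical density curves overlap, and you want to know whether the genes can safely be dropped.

**Likely cause.** The trace mix put iron back. Just 1 µM can conceal a mutant's trouble with low manganese, so overlapping curves do not show that a gene is dispensable. Iron may substitute in some enzymes, although that explanation is untested. The masking itself is known from one gene in one other species, so check it as follows.

1. Make a base with manganese, iron and zinc all omitted. The starting recipe is Chelex-treated RPMI containing 1% casamino acids, with only 1 mM MgCl₂ and 100 µM CaCl₂ added afterward.
2. Grow starters overnight in that base, then dilute 1:100.
3. Prepare base alone, base with 1 µM manganese, base with 1 µM iron, base with 1 µM zinc, and base with all three. If space is tight, run the first two and give hits the whole panel later.
4. Pilot with the parent and ideally a known sensitive mutant, since the parent cannot reveal masking. If the parent hardly grows, titrate in the least supplement that gives measurable growth, and verify that the mutant remains impaired.
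5. Using blank-corrected readings before the plateau, compute R = mutant growth / parent growth in each condition. Flag deletions with R below one in the base and nearer one with manganese, including those that iron also restores.
6. Confirm specificity, because the base is short of several metals. Ask whether removing the manganese importers deepens the defect, relative to the importer-deficient parent. Alternatively, check that calprotectin produces the defect while a variant unable to bind manganese does not.
7. Measure cellular manganese alongside a starvation reporter. Unchanged content with a stronger signal suggests greater demand instead of poorer uptake.
8. Retest with other carbon sources and oxidative stress, which can weaken or even reverse a phenotype.

Your original medium remains suitable if you only care about feedstocks with plentiful iron.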